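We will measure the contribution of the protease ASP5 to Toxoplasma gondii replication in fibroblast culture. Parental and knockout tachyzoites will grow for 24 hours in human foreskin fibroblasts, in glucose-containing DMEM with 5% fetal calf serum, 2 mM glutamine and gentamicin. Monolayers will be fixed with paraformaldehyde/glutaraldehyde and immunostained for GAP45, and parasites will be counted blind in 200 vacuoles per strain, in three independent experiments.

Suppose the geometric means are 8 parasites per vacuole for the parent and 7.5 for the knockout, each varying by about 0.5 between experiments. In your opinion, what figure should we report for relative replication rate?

Tachyzoites multiply by repeated doubling, so replication rate is proportional to the logarithm of the number per vacuole. Starting from one parasite, a geometric mean of 8 represents 3.00 doublings and 7.5 represents 2.91. The ratio of rates is therefore 0.97, whereas the direct ratio of 0.94 describes vacuole size at 24 hours.

One possible concern is selection. ASP5 processes proteins destined for the vacuole and host cell, and its loss could reduce fitness in ways that counting established vacuoles misses. Failed invasion or impaired egress, however, would not alter the division rate of the parasites inside cells. To distort this measurement, many vacuoles would have to be lost or restarted by egress and reinvasion. That is unlikely at about eight parasites per vacuole in unstimulated fibroblasts, well before natural egress usually occurs.

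Timing also deserves consideration, since later invasion would resemble slower division. At roughly eight hours per doubling, the observed gap of 0.09 doublings corresponds to only about 45 minutes, so a small delay could explain it. Conversely, concealing a 20% rate defect would require the knockout to have a head start of roughly five hours, which is implausible for parallel infections.

Taking 0.5 as the standard deviation between experiments, each strain varies by about 0.09 doublings. With three experiments treated as unpaired, the standard error of the rate ratio is roughly 0.025, giving a 95% confidence interval of about 0.90 to 1.04.

The figure to report is a relative replication rate of about 0.97, or 97% of parental, with that approximate interval and the underlying means of 7.5 and 8 parasites per vacuole. Loss of ASP5 has no detectable effect on intracellular replication over 24 hours under these culture conditions.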